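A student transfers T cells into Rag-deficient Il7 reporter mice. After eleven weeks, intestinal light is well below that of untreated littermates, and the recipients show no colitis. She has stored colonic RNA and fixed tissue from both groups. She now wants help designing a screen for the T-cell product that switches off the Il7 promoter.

**Does dimming justify the screen?**
No. T cells consume IL-7 and reverse the epithelial overgrowth it drives, so light can fall without any promoter being silenced.

**What might her RNA show?**
Il7/β-actin may rise. Normalization largely cancels epithelial loss, while consumption apparently eases repression of Il7 through the IL-7 receptor.

**What should she do first?**
Laboratories disagree, so she should run qPCR, count producers and divide the light's fold change by the producers' fold change. If this estimate and qPCR both rise, her screen has lost its premise.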